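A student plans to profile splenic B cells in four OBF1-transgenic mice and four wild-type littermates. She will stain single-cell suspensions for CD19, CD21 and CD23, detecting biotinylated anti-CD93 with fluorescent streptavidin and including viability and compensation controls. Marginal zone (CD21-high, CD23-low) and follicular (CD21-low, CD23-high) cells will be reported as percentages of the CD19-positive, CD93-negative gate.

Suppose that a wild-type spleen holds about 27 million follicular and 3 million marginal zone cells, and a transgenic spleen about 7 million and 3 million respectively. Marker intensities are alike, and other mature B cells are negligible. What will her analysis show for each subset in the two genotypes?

The CD19-positive, CD93-negative gate contains essentially just the two subsets, so their percentages must add to 100. It represents 30 million cells in a wild-type spleen and 10 million in a transgenic one. With similar marker intensities, cells are unlikely to be misassigned differently between genotypes.

The shared denominator matters much more. Losing 20 million follicular cells shrinks it threefold, which triples the share of an unchanged marginal zone population. It also disguises the follicular loss, since a 74% fall in number becomes a drop of only 20 percentage points. Viability and compensation controls cannot reveal this, and acquiring more events only makes the same proportions more precise.

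Her analysis will show about 90% follicular and 10% marginal zone cells in wild-type mice, against 70% and 30% in transgenics. This looks like a threefold marginal zone expansion with a modest follicular decline, when marginal zone numbers are actually unchanged and follicular cells are down nearly fourfold. She should count total viable cells per spleen, or use counting beads, and multiply that total by each subset's fraction of live single cells, reporting absolute numbers alongside the percentages.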